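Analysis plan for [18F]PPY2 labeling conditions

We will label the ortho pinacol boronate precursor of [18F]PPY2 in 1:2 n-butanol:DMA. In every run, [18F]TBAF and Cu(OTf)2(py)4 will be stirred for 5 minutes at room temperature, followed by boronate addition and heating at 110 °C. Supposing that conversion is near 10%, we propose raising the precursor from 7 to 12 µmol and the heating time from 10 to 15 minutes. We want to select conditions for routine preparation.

The loading and heating comparison will go ahead as proposed. Extra precursor is a poor first move when copper and fluoride have not been pre-stirred, as with the para precursor of [18F]PPY1, where that step roughly doubles conversion at 7 µmol. All our runs already include it, and the ortho isomer converts poorly even so. We will calculate conversion as product counts divided by total radio-TLC lane counts, expecting gains of only a few percentage points. We will adopt the condition that gives the most product after allowing for decay during heating.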